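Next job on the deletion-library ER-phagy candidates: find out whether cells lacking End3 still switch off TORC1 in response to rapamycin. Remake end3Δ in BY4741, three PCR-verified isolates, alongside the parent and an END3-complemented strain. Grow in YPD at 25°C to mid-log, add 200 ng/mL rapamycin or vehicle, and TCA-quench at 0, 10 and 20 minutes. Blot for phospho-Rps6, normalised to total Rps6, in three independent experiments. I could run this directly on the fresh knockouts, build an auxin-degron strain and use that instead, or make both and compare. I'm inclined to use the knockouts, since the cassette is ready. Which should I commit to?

The candidates came from a deletion library, so the phenotype needing explanation belongs to cells that permanently lack End3. A fresh knockout reproduces that condition. A degron would show the effect of acute loss, which matters only if chronic loss makes the rapamycin response uninterpretable.

One way that could happen is through suppressors or other secondary mutations, since end3Δ cells are defective in endocytosis and grow poorly at high temperature. Remaking the deletion discards whatever the library strain has accumulated, and growth at 25°C eases the selection for new changes. Three isolates are unlikely to share a chance mutation, and complementation tests whether any difference follows END3 itself.

A second concern is that an endocytic mutant might take up less drug. Rapamycin, however, is lipophilic and crosses membranes without needing endocytosis, and 200 ng/mL is a strongly inhibitory dose. Any secondary change in permeability could also affect a depleted degron strain, so switching would not reliably remove it.

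The mutant might also begin with lower TORC1 activity, making a weak final signal look like successful inhibition. The zero-minute and vehicle samples expose this by giving each strain its own baseline, while total Rps6 accounts for differences in ribosome content. Rps6 phosphorylation falls quickly after TORC1 inhibition, so 10 and 20 minutes are suitable for seeing shutoff or a substantial delay. TCA quenching prevents the harvest itself from altering the signal.

The degron, meanwhile, brings uncertainties of its own. The tag could impair End3, and residual protein could make a normal response inconclusive. The usual auxin, indole-3-acetic acid, can also inhibit yeast TORC1, disturbing the very pathway being measured. Making both strains would add construction and validation time without changing the interpretation of the knockout: normal dephosphorylation would argue against failed TORC1 shutoff as the cause of the ER-phagy phenotype, and persistent phosphorylation corrected by END3 would support pursuing it.

Commit to the fresh knockouts and run the experiment as designed.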